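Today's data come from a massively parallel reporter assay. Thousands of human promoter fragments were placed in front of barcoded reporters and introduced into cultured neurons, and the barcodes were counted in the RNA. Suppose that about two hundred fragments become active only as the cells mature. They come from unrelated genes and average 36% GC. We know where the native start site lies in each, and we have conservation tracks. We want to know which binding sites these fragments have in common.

You will be tempted to train the motif finder's background on the fragments themselves. Think about what that tells the program. It says that AT-rich words are cheap. A real homeodomain site with modest enrichment then gets lost among the enormous number of patterns being tried, however the promoters were selected.

So give the program two points of comparison. Search once against the fragments' genomic neighborhoods and once against all human promoters, with the same settings. Take the union of the answers, since the general model has blind spots of its own.

Only now do we ask whether composition explains a candidate. Shuffle the fragments 10,000 times, preserving dinucleotides, and see how often you reach the real site count. Compare proximal counts with an equal genomic window just upstream, using a one-sided binomial test at one half. Compare conservation inside and outside sites with a one-sided rank-sum test. Correct for how many motifs you tried, and favor those that pass every test.

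The evidence behind this advice is narrow, so make sure you can recover a known site before believing an empty result.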